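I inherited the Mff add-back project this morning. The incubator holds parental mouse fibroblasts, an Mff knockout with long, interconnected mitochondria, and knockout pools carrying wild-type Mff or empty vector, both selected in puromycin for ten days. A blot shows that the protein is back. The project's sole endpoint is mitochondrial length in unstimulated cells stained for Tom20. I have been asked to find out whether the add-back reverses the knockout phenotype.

Mff does different jobs depending on its AMPK site, with the phosphorylated form favoring fission and the unphosphorylated form supporting MAVS clustering and interferon induction. Stable wild-type Mff can become excessively phosphorylated there. That causes trouble when someone wants IFN-β back and takes a good band or shorter mitochondria as proof of a working line. For that purpose I would use transient expression or stable S146A and check phosphorylation.

My only endpoint, though, is mitochondrial length. Phosphorylated Mff supports the very activity I am scoring, so this route to a false negative is absent. The selected wild-type pool is suitable, and I will use it as it is.

I will plate all four lines at matching density, fix and stain them together, and image them with identical settings. After coding the files, I will measure mitochondrial length per cell and summarize by independent experiment. If the add-back shifts length toward the parental value while empty vector does not, I will report that Mff rescues the fission defect.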